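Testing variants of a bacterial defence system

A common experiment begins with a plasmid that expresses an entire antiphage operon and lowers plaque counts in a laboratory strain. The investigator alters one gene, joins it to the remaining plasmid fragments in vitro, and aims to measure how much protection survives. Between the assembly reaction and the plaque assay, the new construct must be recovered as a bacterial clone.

The most consequential choice is the first host. Use a strain already known to keep the wild-type operon intact and active, even if it transforms poorly. A standard cloning strain may yield only inactivated copies, plausibly because the working system harms it. Neither recA deficiency nor a lack of methylation-dependent restriction guarantees tolerance.

Transform the assembly directly into the tolerant strain, sequence the whole plasmid from several colonies, and store verified clones in that host. Assay them beside the wild type, an empty vector and a deletion of the target gene, with at least three biological replicates. Fold protection equals the titre on the empty-vector strain divided by the titre on the test strain.

When clones carry assorted disabling changes, change host before picking more. Damage in a parallel wild-type assembly supports host intolerance, whereas damage confined to the variant implicates the mutation.

This advice rests on narrow evidence, and the mechanism is untested. For an unfamiliar system, put a wild-type assembly into several strains and compare the fractions of intact, active clones.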